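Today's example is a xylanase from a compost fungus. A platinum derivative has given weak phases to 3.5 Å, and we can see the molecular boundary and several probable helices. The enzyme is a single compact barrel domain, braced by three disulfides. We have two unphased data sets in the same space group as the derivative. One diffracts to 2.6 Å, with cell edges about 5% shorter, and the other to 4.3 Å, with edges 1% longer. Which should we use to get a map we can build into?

Use the 2.6 Å set, and carry out cross-crystal averaging in the usual way.

You may remember that a shrunken cell can be a reason to wait. That concern arises with multidomain proteins, where tighter packing can swing one lobe against another. The density inside the mask then differs between crystals, and no single operator can superimpose it. In that case you would start with the closest cell and reach the shrunken crystal later, domain by domain.

But our enzyme is one braced barrel, with no lobes to swing. The shrinkage should mainly reflect lost solvent and repacking of whole molecules, which a rigid operator can describe. The large cell difference now helps us, because it samples the same molecular transform at different points, and the better resolution adds detail.

So we index consistently, mask the barrel, establish the operator between the crystals and refine it. We then average and extend the phases gradually towards 2.6 Å. As always, we watch the correlation and the connectivity, and we confirm the model with Rfree.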